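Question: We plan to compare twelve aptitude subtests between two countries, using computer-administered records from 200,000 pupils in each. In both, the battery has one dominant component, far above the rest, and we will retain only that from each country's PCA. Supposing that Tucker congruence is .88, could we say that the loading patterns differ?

Best answer: A missed cutoff between independent fits often deserves distrust. Each fit picks up chance features of its sample, and rotated axes can blend common with group-specific structure, so even perfectly shared components may fall below .95.

For that to explain a gap, though, the loadings have to be unstable or open to rotation. A well-separated first component estimated from 200,000 people has tiny sampling error, and with one component retained there is nothing to rotate. Identical population patterns would give a value very close to 1.

You can read .88 in the ordinary way. Report that the leading components are similar but not the same, and tabulate the loadings to show which subtests differ.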